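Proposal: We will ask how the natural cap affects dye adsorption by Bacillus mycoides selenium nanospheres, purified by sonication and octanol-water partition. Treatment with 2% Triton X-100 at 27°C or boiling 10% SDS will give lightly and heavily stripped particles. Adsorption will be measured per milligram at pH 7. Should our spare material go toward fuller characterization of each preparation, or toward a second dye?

Review: The design ranks treatments by how much coating they remove, and assumes that other damage follows the same ranking. Yet a suspension's stability can depend on which molecules are disturbed, so a nearly complete coating may still fail.

Your lightly stripped sample could therefore be the most clumped. If clumping hides surface and lowers adsorption, you would wrongly credit the little material that Triton removes with binding much of the dye.

I would spend the material on characterization. Triton takes less of the lipid-rich cap than boiling SDS, but can aggregate these particles more, possibly by disrupting a stabilizing inner layer. Do not assume that SDS preserves size either. Even within one strain, outcomes range from no significant change to stepwise growth, and nobody knows why. Findings vary among laboratories, so establish the order in yours.

Divide three independent batches among both treatments and an untreated control, wash all twice in water, and measure in triplicate. Report lipid, protein and carbohydrate per milligram of dry particles, assaying supernatants apart. As a separate result, report diameter, polydispersity and zeta potential, supported by several electron microscope fields. Attribute an adsorption difference to composition only where the preparations are similarly dispersed.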